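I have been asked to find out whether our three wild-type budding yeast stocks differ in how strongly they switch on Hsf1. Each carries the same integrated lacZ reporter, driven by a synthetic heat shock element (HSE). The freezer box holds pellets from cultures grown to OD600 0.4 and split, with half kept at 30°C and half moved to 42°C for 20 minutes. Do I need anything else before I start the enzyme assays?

I would build tagged strains too if other stresses were involved. HSE-lacZ can catch peroxide yet miss glucose starvation, while Hsp26-GFP and Btn2-GFP can do the reverse, so demanding agreement could lose both responses. But these are exponential cells given only heat, which all three report well. The lacZ reporter should suffice.

I will measure β-galactosidase activity per milligram of protein and divide each heated value by its 30°C partner. Labs have had mixed results with these reporters, so I will check that induction repeats across cultures, then compare the stocks.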